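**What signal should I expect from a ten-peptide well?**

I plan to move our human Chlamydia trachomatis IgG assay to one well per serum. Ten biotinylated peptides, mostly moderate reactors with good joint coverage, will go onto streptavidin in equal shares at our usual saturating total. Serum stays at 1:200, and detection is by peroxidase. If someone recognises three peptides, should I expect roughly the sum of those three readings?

**Best answer**

You are increasing the number of occupants while their space stays fixed. Whenever components draw on one limited supply, each can deliver less than it does alone. Chemists meet this when a base added to assist a coupling consumes the reactive intermediate, leaving less for the intended reactant.

Your supply is the well surface, and seven tenths of it will carry peptides that this person ignores. The reading will probably be well short of the sum, and a weak responder could be reported as unexposed.

In fact, mixed wells typically read below even the serum's best single peptide, and antigen excess doesn't prevent it. The likely reason is that identical peptides are rarely neighbours, so antibodies hold on by one arm and wash off. Strong panels lose little sensitivity, but moderate ones may lose twenty percentage points or more.

Labs get differing results, particularly with small pools, so measure yours. Run the same sera, including weak reactors, in separate and mixed wells with identical detection. Begin with only your strongest peptides, give each mixture its own cutoff from negative sera, and keep separate wells if too many positives disappear.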